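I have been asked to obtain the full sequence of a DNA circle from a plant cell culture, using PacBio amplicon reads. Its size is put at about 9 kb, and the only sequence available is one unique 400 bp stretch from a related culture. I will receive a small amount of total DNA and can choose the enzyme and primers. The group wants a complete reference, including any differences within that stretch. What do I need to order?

The known stretch has to serve both as my priming site and as something to be read. My reflex would be outward primers, but they would overwrite their sites and drop any bases between them. Long reads cannot restore what the PCR leaves out.

With PrimeSTAR GXL on 8–11 kb circles, a close inward pair makes the small amplicon and also a copy of the whole circle plus the overlap. That would leave me no gap. My size is only an estimate, and performance on much larger or smaller circles isn't established, so I will test it on this DNA.

1. I will order GXL, an outward pair and an inward pair. The inward sites will not overlap, and their 5′ ends will be about 130 bp apart.
2. Each 10 µL will contain 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng DNA. I will first run both pairs across a template dilution series.
3. I will heat at 98°C for 30 seconds, then run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
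4. I expect two inward bands and will purify the long one from 0.7% agarose before library preparation.
5. I will assemble de novo and close the sequence into a circle, merging the repeated ends.

My primers come from a related culture, so mismatches are possible. I cannot assume that the internal copies of their sites preserve those differences. I will try trimming the terminal primer sequence and check both sites with a separate flanking PCR. Nor will I cite the band as proof of circularity, since integrated tandem repeats give it too.

If neither pair gives a long band, I will check the template and try longer extension. If only the outward pair does, I will use it with a short PCR over its sites and gap. If the inward pair gives a circle-sized band, that band goes for sequencing.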